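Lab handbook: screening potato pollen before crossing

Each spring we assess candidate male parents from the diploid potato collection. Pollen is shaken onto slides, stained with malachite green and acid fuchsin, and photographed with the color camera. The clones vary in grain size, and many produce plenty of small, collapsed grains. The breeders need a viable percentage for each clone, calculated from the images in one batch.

1. Look for small magenta blobs attached to full grains in every clone. They occur in some grapevines and inflate viability by appearing only in the green channel. Potato needs its own validation.
2. Threshold red (all grains) and green (cytoplasm) independently, then dilate, fill holes, erode, and watershed to obtain solid, separated objects.
3. Measure hand-identified full grains, collapsed grains, and any blobs, because pixel areas do not transfer between species or microscopes.
4. **Choose two minimum areas.** Put red under the smallest collapsed grain, and green just under the smallest full grain of any clone. One low limit would count blobs as viable pollen, while one high limit would drop aborted grains from the total. Either can flatter a poor parent, however many pictures you take.
5. Count about 1,000 grains, with generous maximum area and circularity limits to avoid losing real ones. Report 100 × green / red from the summed counts.
6. Verify overlays and manual percentages clone by clone, since good overall agreement can mask one biased clone. Where blobs are as large as full grains, count by eye.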